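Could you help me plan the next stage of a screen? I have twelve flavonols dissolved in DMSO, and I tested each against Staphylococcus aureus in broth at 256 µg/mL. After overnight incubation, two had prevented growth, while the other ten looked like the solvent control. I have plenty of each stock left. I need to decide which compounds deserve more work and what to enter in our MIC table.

Some flavonols inhibit S. aureus only within a narrow window, with growth returning at two to four times the MIC. Your ten negatives could therefore be active below 256 µg/mL. Record them as "no inhibition at 256 µg/mL; MIC not determined," adding the incubation time.

Retest all twelve in twofold steps across 8–512 µg/mL at constant DMSO, read every well, and advance anything that inhibits anywhere. Keep the high doses, since other flavonols need them or kill without regrowth. Labs' results differ even for one compound, so confirm any window in your strain.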